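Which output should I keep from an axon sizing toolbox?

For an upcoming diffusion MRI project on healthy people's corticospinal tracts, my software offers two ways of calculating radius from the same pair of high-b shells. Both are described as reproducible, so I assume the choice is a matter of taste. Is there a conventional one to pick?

Best answer: Assuming those are spherical mean and spherical variance, keep both. They give consistently different radii in healthy corticospinal tracts, however reproducible each is, and picking one hides that. Neither is a safe default: simulations show variance discarding cell-body signal while astrocytes and oligodendrocytes still bias both upward.

Average within segments of aligned fibres, test the paired differences, and calculate Lin's concordance. If the toolbox sizes synthetic cylinders correctly and realistic diffusivities leave a gap, give two columns labelled "effective MR radius" and make no claim about why they differ.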